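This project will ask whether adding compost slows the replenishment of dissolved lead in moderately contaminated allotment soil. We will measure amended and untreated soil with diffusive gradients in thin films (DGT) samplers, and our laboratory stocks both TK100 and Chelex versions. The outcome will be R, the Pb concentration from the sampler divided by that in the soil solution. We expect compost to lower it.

Chelex will provide the primary outcome, as the best starting choice, although it is not proven to give true resupply. In heavily contaminated soil TK100 reads some three to ten times more Pb, probably through local acidification, with a possible contribution from method or run offsets. Our soil is less contaminated, so we will check before relying on TK100.

Both samplers will first go into a stirred, pH-buffered Pb standard, and we will correct any calibration error. We will then pair them in triplicate in each treatment for 24 hours at 24 °C, recording pH at every face.

We will calculate cDGT = mΔg/(DAt) from the recovery-corrected bound mass, diffusion layer thickness, diffusion coefficient, window area and time, and divide by solution Pb.

Agreement will permit either resin. A gap accompanied by acidification at TK100 will favour Chelex, while one without it will be reported as unexplained. We will apply no conversion factor, since the gap may depend on buffering. The verdict on compost will rest on the difference in Chelex R between treatments.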